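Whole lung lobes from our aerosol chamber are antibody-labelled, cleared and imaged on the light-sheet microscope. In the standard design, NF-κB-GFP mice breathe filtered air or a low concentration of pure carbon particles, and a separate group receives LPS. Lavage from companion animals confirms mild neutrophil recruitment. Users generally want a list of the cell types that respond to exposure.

Searching the volume for GFP is the natural first move, but imaging more tissue may still reveal nothing after mild exposure, even with brilliant LPS lobes.

1. Reserve unfixed lungs from at least four mice per group, because cleared tissue cannot supply live cells.
2. Purify macrophages and type II cells, so that signals have a known source.
3. Quantify Cxcl1, Cxcl5, Tnf and Nfkbia by qPCR, using 2^(−ΔΔCt) against matching air-exposed fractions to discount baseline expression.
4. List populations with repeatable rises in several genes, regardless of fluorescence. Better imaging might detect them, but verify that against the transcripts.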